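A stray cell can sit on top of a perfectly sealed epithelial sheet. If it takes up a reporter applied from above, a flattened image scores this as delivery into the sheet. Barrier tests raise no alarm, but a side view exposes it.

Likewise, bacteria that have merely settled in a flow chamber stain just like attached biofilm, flattering a poorly adhering strain. A faster flush, gentle enough to spare normal biofilm, clears them. Both counts include bystanders until these are resolved or removed.

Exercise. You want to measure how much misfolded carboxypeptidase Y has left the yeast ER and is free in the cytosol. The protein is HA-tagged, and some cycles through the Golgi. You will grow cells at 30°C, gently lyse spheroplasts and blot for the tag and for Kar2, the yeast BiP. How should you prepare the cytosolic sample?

Solution. Location will be judged from recovery in a fraction, so anything recovered alongside the intended compartment will swell its total. Here the likely bystanders are transport vesicles, whose cargo has crossed no membrane. Kar2, like the barrier test, shows only that the main structure is intact. You could therefore credit the cell with export that never happened.

Treat a 16,000×g supernatant as an upper bound on extracted free protein, even if it lacks Kar2. It retains vesicles in mammalian extracts, and you should suspect the same in yeast. These can't be rinsed away, so pellet them at 100,000×g for 30 minutes at 4°C. Follow a yeast vesicle marker such as Emp24, which should leave the supernatant. Finally, digest both supernatants with trypsin, with and without Triton X-100. Only substrate digested without detergent was exposed.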